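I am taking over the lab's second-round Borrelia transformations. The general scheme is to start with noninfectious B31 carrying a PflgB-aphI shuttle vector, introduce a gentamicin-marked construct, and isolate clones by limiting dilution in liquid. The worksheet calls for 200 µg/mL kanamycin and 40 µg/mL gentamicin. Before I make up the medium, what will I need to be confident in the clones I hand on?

The weak spot is that gentamicin dose. This type of parent grows at 40 µg/mL without any gentamicin marker and is stopped at 80, roughly four times what it takes for strains with unrelated markers. A growing well would tell me little.

Either the kanamycin cassette gives some protection or the strain has acquired a change of its own, and the cassette is the stronger candidate. Both accounts send me to the actual parent in our freezer.

Before transforming, I'll expose it to doubling doses from 10 to 320 µg/mL, beside its unmarked ancestor and an aacC1 strain. I'll reproduce the selection's cell density, medium and duration, look for motile cells after at least four days, and check for yellowing later.

If 40 stops the parent, the worksheet stands. If it grows, my first attempt will be 80 or more, at a level that stops it and spares the aacC1 strain, with kanamycin unchanged. I'll run no-DNA wells every time and hand on only clones that pass PCR.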